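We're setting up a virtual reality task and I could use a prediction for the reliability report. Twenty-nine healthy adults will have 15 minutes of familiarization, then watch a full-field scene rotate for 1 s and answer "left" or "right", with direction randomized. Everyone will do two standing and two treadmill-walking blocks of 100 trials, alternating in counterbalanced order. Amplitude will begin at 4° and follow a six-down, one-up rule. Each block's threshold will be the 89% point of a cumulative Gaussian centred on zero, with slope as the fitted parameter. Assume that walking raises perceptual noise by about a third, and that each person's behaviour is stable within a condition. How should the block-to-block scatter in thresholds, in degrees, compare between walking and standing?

Let's start with what this method relies on: a stable observer whose responses follow a cumulative Gaussian. We have stability by assumption, and six-down, one-up targets about 89% correct, so we sample where we report. The threshold is about 1.23 times the noise standard deviation. Raising that noise by a third stretches the whole curve, and the estimation error stretches with it.

What could break that scaling? The 4° start is fixed, so one condition may spend more trials approaching threshold. But a one-third difference probably means only a step or two, a small share of 100 trials, and those responses still enter the fit. We also assume no left-right bias. A stable bias would inflate the fitted threshold, but it would need to be comparable to the noise, and to differ between conditions, to upset the comparison much.

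So we should predict about a third more block-to-block scatter in degrees during walking, or roughly 1.8 times the variance, with similar percentage scatter. As a rough estimate, 100 trials give 15–20% precision, so thresholds of 1° and 1.33° would have standard deviations near 0.17° and 0.23°. We should report log-threshold scatter too, because the larger absolute scatter does not mean that people behave less consistently while walking.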